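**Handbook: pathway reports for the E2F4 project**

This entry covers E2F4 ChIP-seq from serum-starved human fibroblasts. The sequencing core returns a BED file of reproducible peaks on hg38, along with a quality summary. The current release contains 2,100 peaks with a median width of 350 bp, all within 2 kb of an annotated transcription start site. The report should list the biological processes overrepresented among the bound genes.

Assigning peaks by proximity becomes misleading when many are distal, because enhancers can bypass intervening genes. Such data call for enhancer-gene links, with the nearest gene retained wherever links are missing. Here every peak falls inside the 5 kb promoter window and would go to the nearest gene under either scheme. Use ordinary nearest-gene assignment.

1. **Load an hg38 gene annotation and record its version.** Coordinates from another assembly can put peaks beside the wrong genes without producing an error message.

2. **Assign each peak to the gene with the closest start site.** Binding at a promoter is most simply explained as acting on that gene. Use peak midpoints consistently so that another person can reproduce the table.

3. **Confirm that all 2,100 peaks were assigned.** Missing rows usually indicate a formatting problem, such as inconsistent chromosome names, and should be fixed before testing.

4. **Select GO biological process terms in advance.** A range of 15–2,000 genes is reasonable. Tiny sets give unstable results, while huge ones say little about function.

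5. **Run Poly-Enrich with a standard nearest-start-site definition.** Genes differ in how much sequence is assigned to them, and the test adjusts for any relationship between that length and peak count.

6. **Report terms at FDR < 0.05 with their contributing genes.** Thousands of terms are tested, so uncorrected values would mislead. Group overlapping terms, because they often reflect the same handful of promoters.

7. **Describe the genes as bound, and archive the settings.** Occupancy alone does not establish a change in expression, and later releases should be compared using the same parameters.

This release needs no enhancer catalog or looping experiment, since there are no distal peaks for either to reassign.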